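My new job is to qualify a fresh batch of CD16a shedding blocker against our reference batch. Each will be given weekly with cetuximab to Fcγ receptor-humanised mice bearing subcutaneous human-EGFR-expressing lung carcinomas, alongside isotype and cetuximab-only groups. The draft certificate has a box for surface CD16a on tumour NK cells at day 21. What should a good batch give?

That box treats the size of a pool as a measure of one drain. But a pool can shrink with that drain plugged, if less comes in or more leaves elsewhere. Metabolite hunters run into this: the molecule responsible for a drug's action can decline inside cells, possibly through export, and be passed over.

My pool is surface CD16a, and the blocker only stops cleavage. That tells me a rise isn't guaranteed, though it can't tell me the direction. For that I need a known feature of this model: tumour NK cells and macrophages can carry less CD16a under a combination that inhibits growth. Receptor engagement or cytokines such as TGF-β probably contribute, but this is unproven. A good batch may therefore read low, and we could throw it away.

I'll have the certificate specify blood NK cells, because there cetuximab causes a loss that active blocker prevents. With eight mice per group, I'll stain promptly in the cold and record the CD16a-positive percentage of NK cells. A valid run needs cetuximab below isotype and rescue by the reference batch. The new batch should give similar rescue, within limits that I'll set from a pilot.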